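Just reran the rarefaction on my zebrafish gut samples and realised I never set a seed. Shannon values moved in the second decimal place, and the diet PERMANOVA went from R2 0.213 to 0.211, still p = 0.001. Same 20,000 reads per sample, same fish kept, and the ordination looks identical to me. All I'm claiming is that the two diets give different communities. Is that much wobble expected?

Yes, that much wobble is expected, and your conclusion stands. Rarefaction draws a random 20,000 reads from each sample, so every run picks up a slightly different set of rare taxa and slightly different counts of the common ones. Changes in the second decimal place of Shannon and a shift of 0.002 in R2 are ordinary subsampling noise. Either way, diet accounts for about 21% of the variation.

The p value probably stayed put because 0.001 is the smallest you can get with the usual 999 permutations. It means that none of the shuffled datasets separated the groups as well as your real diet labels did.

Set a seed now, rerun once, and report whatever that run gives. In R, call set.seed just before rarefying, or use the rngseed argument if you use rarefy_even_depth in phyloseq. Set one before the PERMANOVA too, since the permutations are random, and before the ordination if it is an NMDS. Save the rarefied table and build all your figures and statistics from that file, so the numbers stay consistent through revisions.

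For the methods, give the rarefaction depth, seed, distance metric, number of permutations and package versions, and report R2 as 0.21. If a reviewer asks about sensitivity to the draw, avgdist in vegan will average the distances over 100 or so rarefactions, but you don't need that to support this claim.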